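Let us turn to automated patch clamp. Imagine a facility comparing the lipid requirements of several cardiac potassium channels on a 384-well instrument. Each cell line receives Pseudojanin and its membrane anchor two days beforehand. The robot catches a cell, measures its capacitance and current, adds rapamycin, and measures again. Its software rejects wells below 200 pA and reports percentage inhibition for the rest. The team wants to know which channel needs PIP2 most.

First, put phosphatase-dead Pseudojanin plus anchor on the same plate for every channel, and compare current densities before the robot adds anything. Rapamycin only relocates an enzyme that is already working. A sensitive current such as KCNQ1/KCNE1 may be almost gone by then, while Kir2.1 can start intact and collapse on cue. Percentage inhibition could rank them backwards.

Now switch off that amplitude filter, because it throws away the most affected cells. Sort by fluorescence before loading, and keep your seal criteria. Take 10–25 cells per group at a fixed time after gaining access, and divide current by capacitance. At each voltage, divide the active group's mean density by the dead group's, then subtract the answer from one. That is basal inhibition.

If it is near zero, use your rapamycin ratios alongside time-matched dead wells. If it is substantial, report it, because the ratios then describe only the leftovers. Not every laboratory sees this loss, so run the comparison for each line you use.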